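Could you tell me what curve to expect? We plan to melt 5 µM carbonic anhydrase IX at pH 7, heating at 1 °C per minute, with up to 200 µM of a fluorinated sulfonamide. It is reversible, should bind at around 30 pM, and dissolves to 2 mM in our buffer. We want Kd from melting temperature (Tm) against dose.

Precipitation is the usual fear, but your top dose is only a tenth of the solubility limit. I'd think more about putting so tight a complex through a timed scan. When partners separate more slowly than conditions change, equilibrium predictions can fail.

That may be why, with inhibitors like yours, Tm can jump at one equivalent and stay flat, although theory says it should keep climbing. A whole-curve fit interprets extra ligand without extra stability as weaker binding, inflating Kd perhaps ten- to twentyfold over the stoichiometric estimate.

So measure active protein and sample closely from 2.5 to 10 µM ligand. If the curve levels at 1:1, force a ligand-depletion model through the ligand-free Tm and the first saturated point, leaving the plateau unfitted. Repeat at pH 5, where binding is weaker, with that pH's unfolding parameters. Convert both results to intrinsic Kd values using the sulfonamide and zinc-water pKa values, and look for agreement within twofold.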